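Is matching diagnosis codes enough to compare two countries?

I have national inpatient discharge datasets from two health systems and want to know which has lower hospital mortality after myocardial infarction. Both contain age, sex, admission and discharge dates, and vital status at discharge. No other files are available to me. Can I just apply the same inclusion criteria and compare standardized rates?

Run the comparison a second time with all same-day stays removed from both countries, survivors included. Billing rules decide who enters an inpatient file. A patient who dies an hour after arrival may be an inpatient in one country and an outpatient in another, so the country with fuller records looks worse under identical criteria. The arrival day can account for a quarter or more of hospital infarction deaths.

Look up each country's rules and tabulate deaths by length of stay. An unusually small day-zero share suggests omissions. If both record early deaths alike, you can skip the exclusion.

Otherwise, take N cases and their D in-hospital deaths within 30 days. Count the N0 stays with identical admission and discharge dates and their D0 deaths, then calculate (D − D0)/(N − N0). Use the dates, because length-of-stay fields sometimes round zero up to one. Keep transfer rules fixed, standardize by age and sex, and present both ratios.

Exclusion understates absolute mortality and discards deaths that may reflect early care. Any remaining gap could still reflect severity or coding.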